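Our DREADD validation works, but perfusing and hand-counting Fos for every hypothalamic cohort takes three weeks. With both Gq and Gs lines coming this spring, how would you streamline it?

I'd validate each line thoroughly once, automate the counting, and check routine cohorts with just a functional response and an expression map at the end. Repeat the full validation when the virus lot, ligand or target changes.

Give the two lines separate readouts. Fos at 90 minutes suits Gq, but in AgRP neurons Gs can raise phospho-CREB (Ser133) with little Fos induction, while Gq can do the reverse. For Gs in those cells, score phospho-CREB at two hours in fed mice, and base group sizes on that pilot. Gs can induce Fos in other populations, so pilot both markers there, adding a 15 to 30 minute point for phospho-CREB. Start with four to six mice per group, including ligand-treated controls without the receptor. Habituate them to injections, because phospho-CREB responds quickly to stress.

For counting, scan three or four matched sections per mouse at fixed settings. In QuPath, detect nuclei on DAPI, classify cells by reporter, and measure the nuclear signal. Report percent positive for both markers, plus intensity for phospho-CREB, with the mouse as your unit. Check the pipeline against about 20 images you've already counted, then lock the settings. StarDist or Cellpose helps with crowded nuclei, and ABBA is worth adding if you need atlas registration across many regions.

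Bank spare sections in cryoprotectant at −20 °C so that you can stain in batches, with a known positive in each. If perfusion remains the bottleneck, overnight immersion fixation of small hypothalamic blocks can serve for expression checks, but keep rapid perfusion for phospho-CREB.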